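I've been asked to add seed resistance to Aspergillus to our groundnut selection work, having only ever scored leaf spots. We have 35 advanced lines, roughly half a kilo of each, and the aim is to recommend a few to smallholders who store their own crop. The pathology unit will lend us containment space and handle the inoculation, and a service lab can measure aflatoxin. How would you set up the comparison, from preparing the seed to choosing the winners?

I'd inoculate intact seed in the laboratory, run the test twice and choose on aflatoxin, since lightly moulded seed can still be highly toxic.

- Use mature seed from one harvest, dried alike. Shell by hand and reject damaged seed coats, which carry much of the resistance.
- Set up four randomised replicates of 20 seeds per line. Include J 11 or 55-437 as a resistant check, JL 24 as a susceptible one, your farmers' variety and uninoculated controls.
- Surface sterilise in 1% sodium hypochlorite for two minutes, rinse, and rehydrate equally to about 20% moisture.
- Have pathology apply toxigenic A. flavus, usually a million spores per ml, and incubate in humid dishes for seven days at 25 to 30°C.
- Record the percentage of seeds with sporulation, then have each replicate dried and ground whole for analysis. Warn the lab to expect high levels.
- Compare log toxin values and retest the best ten, preferably from another harvest.

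If analysis is costly, drop the mouldiest half first. Choose three or four agronomically good lines that beat the farmers' variety both times, and confirm them through several months of storage in shell. Farmers will still need to dry to about 8% moisture, because resistance is only partial.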